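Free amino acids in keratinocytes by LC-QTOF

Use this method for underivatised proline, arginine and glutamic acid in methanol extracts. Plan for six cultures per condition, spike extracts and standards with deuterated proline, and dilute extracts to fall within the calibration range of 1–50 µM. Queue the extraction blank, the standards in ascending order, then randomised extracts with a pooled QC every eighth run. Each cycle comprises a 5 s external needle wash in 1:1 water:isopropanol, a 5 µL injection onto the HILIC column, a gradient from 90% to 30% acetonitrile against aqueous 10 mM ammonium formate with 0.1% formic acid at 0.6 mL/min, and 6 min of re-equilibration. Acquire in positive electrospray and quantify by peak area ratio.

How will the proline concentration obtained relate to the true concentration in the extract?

The measured proline concentration should closely match the true concentration in the extract, within ordinary analytical error of roughly 10–15%, once any dilution is accounted for.

The main thing that could separate the two is ion suppression, because cell extracts contain salts and metabolites that the standards lack. To bias the result, however, it would have to affect proline differently from its internal standard. Deuterated proline elutes at almost the same time and ionises in the same way, so both signals fall together and their ratio is preserved. The ratio also corrects for variation in injection volume and drift in source sensitivity.

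The rest of the method supports this. HILIC retains proline away from the solvent front, the needle wash and aqueous end of the gradient readily clear such a soluble compound between injections, and dilution keeps readings within the calibrated range. Read each area ratio against the calibration curve and report the resulting concentration, using the pooled QC injections to state the precision.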